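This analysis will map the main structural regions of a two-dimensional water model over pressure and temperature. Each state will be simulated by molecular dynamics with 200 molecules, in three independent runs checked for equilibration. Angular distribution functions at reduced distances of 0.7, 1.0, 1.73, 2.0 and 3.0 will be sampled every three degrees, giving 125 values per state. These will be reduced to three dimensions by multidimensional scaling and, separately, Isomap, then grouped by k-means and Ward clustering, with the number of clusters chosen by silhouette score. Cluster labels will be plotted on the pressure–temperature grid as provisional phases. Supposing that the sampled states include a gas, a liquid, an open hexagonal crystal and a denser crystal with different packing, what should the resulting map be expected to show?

Let's follow what each step does to our states. The chosen distances probe close contacts, bonded neighbours and further shells, so differently packed crystals should give distinct sharp angular patterns, the liquid broad peaks, and the gas little structure.

Could compression erase those differences? Our 125 values are strongly correlated, and four group centres fit exactly in three dimensions. We would lose a phase only if variation within groups swamped its separation, which is unlikely for such different structures. Isomap can distort distances or disconnect across gaps, but multidimensional scaling gives us a cross-check.

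Then the clustering imposes its own preference for compact groups. That lets k-means and Ward divide liquid from gas even without a gap, although the cut needn't follow a thermodynamic transition. Silhouette scoring could favour merging the fluids if the crystals dominate the distances, so we should inspect neighbouring cluster counts.

We should expect a broadly faithful provisional map, with open crystal at low temperature and lower pressure, dense crystal at high pressure, gas at high temperature and low pressure, and liquid between. The methods should agree in the interiors and differ mainly near boundaries, especially between liquid and gas.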